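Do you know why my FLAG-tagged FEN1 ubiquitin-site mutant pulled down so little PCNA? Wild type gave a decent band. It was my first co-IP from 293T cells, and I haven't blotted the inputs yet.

My first guess is that you had less mutant FEN1 on the beads, but you need the inputs to tell. Run 2 to 5% of each input beside the eluates and unbound fractions, and probe for FLAG and PCNA.

1. If FLAG is weak in the mutant input, expression or solubility is the problem. Check the plasmid prep, adjust the DNA amount to match wild type, and look in the pellet.
2. If inputs match but recovery varies, suspect handling, which is common in a first co-IP. Use about 1 mg of lysate and 20 µl of beads for two hours at 4°C, then three quick washes in 150 mM NaCl with 0.1% NP-40. Benzonase with magnesium during lysis releases chromatin-bound protein and reduces DNA bridging.
3. If recovered FLAG and input PCNA both match, the mutant may really bind less well. FEN1 binds PCNA through its PIP box and adjoining lysine-rich tail, so substitutions there could weaken binding regardless of ubiquitylation. Sequence the whole insert too.

Next time, include an empty-vector control and elute with FLAG peptide, since tagged FEN1 runs near the antibody heavy chain. Compare PCNA relative to recovered FLAG over three experiments. If the loss holds, test bacterially expressed proteins, which lack ubiquitin, to see whether the substitution alone explains it.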